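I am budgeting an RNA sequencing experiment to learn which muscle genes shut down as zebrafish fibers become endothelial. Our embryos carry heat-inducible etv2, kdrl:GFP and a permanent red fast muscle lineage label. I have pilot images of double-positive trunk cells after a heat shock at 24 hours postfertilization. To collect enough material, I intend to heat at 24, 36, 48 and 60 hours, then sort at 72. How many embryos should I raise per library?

Change the schedule before calculating, because your pilot yield will not carry over. Etv2 normally acts briefly during specification. One pulse gives robust ectopic kdrl:GFP, but four at your spacing should leave essentially nothing to sort, even though kdrl is a direct target.

1. Base production on one 30-minute shock at 38.5°C at 24 hours. Fast muscle is responsive at roughly 22 to 30 hours, so later heating recruits no additional fibers. The transcript also lingers, making twice-daily pulses resemble sustained exposure.

2. Check this on one clutch, since the evidence on repetition is qualitative and the mechanism is unsettled. Start groups receiving one, two and four shocks together, and count double-positive cells at 72 hours. Include identically heated siblings without inducible etv2.

3. Inspect intersomitic vessels and hearts. Reject schedules that cause widespread loss of native GFP or edema, because the libraries could reflect injury or lost identity.

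4. Run a trial sort with the chosen schedule. Embryos per library equals the cells required divided by the viable double-positive cells recovered per induced embryo. Divide again by the fraction of the clutch with the full genotype to get the number to raise.

5. Prepare replicates from independent clutches. Collect red-only muscle and green-only endothelium for comparison, including both from heated controls, and exclude doublets.

6. Check perfusion in intact siblings before calling the sorted population endothelial. Only around a tenth of the fibers that turn green can be expected to join working vessels. Fading cells may be reverting or dying, so do not try to recover them with a booster shock. Their survival and maturation require VEGF signaling.

If you later validate the genes in cultured human cells, choose that schedule afresh. They can convert during several days of continuous ETV2, so test this with and without withdrawal.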